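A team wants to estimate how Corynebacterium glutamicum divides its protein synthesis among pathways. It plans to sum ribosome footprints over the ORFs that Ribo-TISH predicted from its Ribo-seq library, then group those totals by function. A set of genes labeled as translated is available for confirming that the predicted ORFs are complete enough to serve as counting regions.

The usual check matches stop codons, but it is blind to length. Every in-frame start within a gene leads to the same stop, and in bacteria Ribo-TISH often picks starts far downstream. A fragment of length l in a gene of length L therefore matches while capturing only about l/L of the footprints.

Hence require overlap/L ≥ 0.7 on the same strand and, to exclude overlong calls, overlap/l ≥ 0.7. Compare the fraction of genes recovered at this conventional cutoff with those at 0.01 and 0.9. If it falls steeply, inspect for truncation before summing footprints.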